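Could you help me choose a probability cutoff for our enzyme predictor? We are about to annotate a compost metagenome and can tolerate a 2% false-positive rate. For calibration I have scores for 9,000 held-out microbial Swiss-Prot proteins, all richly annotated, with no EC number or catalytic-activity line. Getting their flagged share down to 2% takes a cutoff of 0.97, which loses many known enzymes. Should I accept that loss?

Check the calibration proteins first. Even rich entries may record catalysis only in other fields. If 5% are enzymes and you flag 60% of those, they alone contribute three percentage points, exceeding your allowance and forcing the cutoff upward.

1. Hide the scores and download current names, families, EC and reaction fields, Gene Ontology terms, qualifiers and cautions for all 9,000.
2. Identify inhibitors, pseudoenzymes and noncatalytic subunits before believing any name.
3. Mark explicit catalytic annotations as "enzyme" and name or family hints as "likely enzyme". Reserve "nonenzyme" for a recognized noncatalytic role without catalytic evidence. Call thin or conflicting records "uncertain", and read examples of each grade.
4. Restore the scores. Tabulate each grade's size, mean score and flagged share at every candidate cutoff.
5. Find the cutoff giving 2% among supported nonenzymes, then repeat with the uncertain proteins added.

Supported nonenzymes may be unusually easy, so take the stricter of those two cutoffs if your limit is firm. Report the original pooled rate too, and only then assess the lost recall.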